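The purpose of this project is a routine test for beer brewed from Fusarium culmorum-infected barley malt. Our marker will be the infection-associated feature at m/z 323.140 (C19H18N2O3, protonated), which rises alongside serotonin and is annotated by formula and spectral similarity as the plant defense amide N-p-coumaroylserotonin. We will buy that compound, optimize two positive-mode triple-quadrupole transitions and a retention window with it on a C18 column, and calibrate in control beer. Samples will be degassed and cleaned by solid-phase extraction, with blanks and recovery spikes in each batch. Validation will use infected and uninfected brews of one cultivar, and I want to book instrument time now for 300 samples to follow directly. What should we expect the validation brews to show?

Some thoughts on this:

The assay will be tuned to a purchased compound, so how firmly is that compound tied to the infection feature? Protonated C19H18N2O3 comes to about 323.139, which fits, but every isomer has that mass. Does spectral similarity settle it? A coumaroyl amide tends to give a dominant fragment at 147 and another at 119, whichever amine it carries. Moving the indole hydroxyl, or replacing serotonin with an oxindole isomer, could leave much of the spectrum intact. The parallel rise in serotonin is suggestive, but infection stimulates tryptophan metabolism broadly, so related amides could rise with it too.

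What would happen if the feature were an isomer? It would probably elute at a different time on C18, possibly outside the window set with the standard. Calibration would still be linear and recoveries good, because both use the purchased compound. Infected beer could then read as negative while the real marker passed unrecorded. Any genuine coumaroylserotonin present might also give a peak that tracks infection poorly.

Could brewing remove the marker instead? A moderately hydrophobic phenolic amide can be lost with spent grain, trub and yeast. That matters if the feature was found in malt, but the validation brews test it directly, although a negative result would not distinguish loss from mistaken identity. Could the beer matrix suppress the signal or supply a false one? Cleanup, calibration in beer, two transitions, spikes and uninfected controls cover that reasonably well, so identity remains the main gap.

My forecast is that the brews may well separate, but there is a substantial risk of excellent quality controls alongside little or no infection-related peak at the standard's retention time. I am sure the identity is unproven, though I cannot say it is wrong. I would first run the standard and the original infected extract separately and mixed, requiring coelution and matching fragment spectra, and I would book the 300 samples only once that match holds and the validation brews separate.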